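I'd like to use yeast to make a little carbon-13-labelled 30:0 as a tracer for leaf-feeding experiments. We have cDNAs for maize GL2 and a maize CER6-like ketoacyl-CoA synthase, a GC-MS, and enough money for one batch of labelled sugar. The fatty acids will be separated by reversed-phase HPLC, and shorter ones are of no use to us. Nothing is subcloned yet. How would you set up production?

Best answer: Everything you want lies one step beyond what the host makes unaided. Introduced enzymes can be plainly active under some growth conditions without taking that step, so a setup chosen for good overall yield may give you none of your target.

Here the step is from 28:0 to 30:0. If you reach for GAL1 vectors and induce for 48 hours, expect about twice the very long chain fatty acids, but nothing past 28:0. Your labelled galactose would be wasted.

With maize pairs, the expression regime can decide whether longer chains appear at all. Put both genes behind the constitutive GPD (TDH3) promoter on high-copy plasmids, transform a wild-type diploid, and grow it in selective glucose medium at 30°C for 72 hours. Keep promoter, sugar and time together, because nobody knows which matters. Do an unlabelled pilot beside empty-vector and single-gene controls, and measure the peak against a 30:0 standard, since there may be only a trace. Order the labelled glucose once you know the yield is enough.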